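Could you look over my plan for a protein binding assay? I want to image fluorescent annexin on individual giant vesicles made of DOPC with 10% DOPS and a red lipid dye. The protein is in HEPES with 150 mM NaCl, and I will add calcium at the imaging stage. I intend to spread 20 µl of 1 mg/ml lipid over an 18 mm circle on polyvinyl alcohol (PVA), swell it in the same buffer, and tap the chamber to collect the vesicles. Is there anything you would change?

Cut the lipid to about 3.3 µl, and collect the vesicles by gentle pipetting with no tapping. Tapping suits low-salt buffer, where vesicles grow as separate, closed spheres. At your salt concentration they tend to form crowded hemispheres attached to the PVA, and a knock releases them in tight clusters. You would have trouble assigning annexin signal to any one membrane. A sparse deposit lets the vesicles grow apart, so that a mild flow can lift them individually.

Here is the plan I would follow.

1. Plasma clean the glass, spin coat it with 5% PVA of molecular weight about 145,000, and dry it at 50°C for 30 minutes.
2. Spread the lipid evenly at about 1.3 µg/cm². The volume in µl is 1.3 times the area in cm², divided by the concentration in mg/ml. Your circle covers 2.54 cm², hence the 3.3 µl.
3. Dry it under vacuum for at least two hours.
4. Swell it in 1 ml of your buffer for about an hour at room temperature.
5. Focus on the film and then a few micrometers higher to see whether you have crowded domes or separate spheres.
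6. Gently pipette 200 µl of buffer up and down just above the surface. Do not sonicate, since even seconds give smaller vesicles with tubules and debris.
7. Use a cut tip to move the suspension to a chamber pretreated for five minutes with 3 mg/ml beta-casein, which prevents bursting on the glass.

After transfer, look for clean, single vesicles of roughly 10–100 µm. Clusters call for less lipid and fewer knocks, while small or tubulated vesicles call for gentler handling.

This advice comes from qualitative imaging of DOPC, and your charged DOPS could change the behavior. Before using any protein, harvest parallel chambers by tapping and by pipetting, and count the single, clustered and defective vesicles from each.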